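In vitro lipolysis is meant to show how much drug stays in the aqueous phase while a lipid formulation is digested. With some medium-chain formulations, the concentration collapses within minutes and later recovers in part, possibly after a temporary shortage of solubilising capacity. An endpoint then makes a severe drop look mild. Whenever a response reverses, calculations from widely spaced samples understate it.

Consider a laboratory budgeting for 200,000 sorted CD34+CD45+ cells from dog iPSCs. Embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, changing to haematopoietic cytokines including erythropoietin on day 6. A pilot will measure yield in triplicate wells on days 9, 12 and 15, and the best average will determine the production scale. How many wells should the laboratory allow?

Yield here, like aqueous drug, may pass through its extreme before the first sample is drawn, although no common mechanism is implied. Three sampling days appear thorough, but all lie on the same side of the peak. The pilot would return almost nothing, and dividing the target by that figure would suggest an impossibly large culture. More replicates would only confirm the misleading number.

With this protocol, the primitive-like double-positive population is most evident on days 6–7, coinciding with the cytokine switch and the first round cells. By day 9 it can have disappeared, for reasons not understood, and the floating cells that accumulate afterwards become overwhelmingly erythroid. The pilot should therefore run daily from day 5 to day 9. Calculate each day's yield as viable cells per well times the double-positive fraction. Divide 200,000 by the best yield, expected around day 7, and add wells to cover sorting losses, which must be measured locally.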